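A target can be abundant and still offer a probe almost nothing to hold. In today's reading, one antibody draws only the outlines of huntingtin protein clumps, while another stains them throughout. The cores contain protein, but the first antibody's site is probably less exposed there.

Likewise, some layers of oat grain seem to lack the wall polymer xylan, even after an enzyme trims its side chains. Alkali reveals strong antibody labelling in them, probably by removing a remaining cover of acetyl groups.

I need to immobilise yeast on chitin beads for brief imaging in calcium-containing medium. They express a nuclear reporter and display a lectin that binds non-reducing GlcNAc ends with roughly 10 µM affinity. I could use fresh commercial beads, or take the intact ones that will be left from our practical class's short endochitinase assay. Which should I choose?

Again, recognition hangs on one site within dense material, where much of it may be concealed. Chain ends are to my lectin what those hidden sites are to the antibodies. Fresh beads probably present too few for multiple bonds, so I risk washing away all my cells.

The class beads are the better prospect, because partial digestion creates ends, going beyond merely uncovering them. I will wash them thoroughly, since released sugars compete, and compare them with untreated beads using displaying and non-displaying yeast. If attachment is poor, I will pilot 0.1–1 mg/mL mixed chitinases at pH 6 and 25 °C for 15–240 minutes, seeking specific attachment with the beads still whole.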